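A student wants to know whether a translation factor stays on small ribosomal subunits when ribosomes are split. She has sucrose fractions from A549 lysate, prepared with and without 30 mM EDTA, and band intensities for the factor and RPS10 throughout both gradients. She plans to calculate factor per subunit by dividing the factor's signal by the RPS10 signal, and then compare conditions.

In any fraction, RPS10 signal is proportional to rN + F, where N counts small subunits, r is the share retaining RPS10, and F counts released copies.

Her ratio requires r near one and F near zero. EDTA apparently drives r toward zero, inflating the ratio at the subunit peak, while F dominates the top fractions. RPLP0 suffers a partial version of this on large subunits.

Intact 18S rRNA still tracks N. She should therefore locate that peak and calculate factor divided by 18S there, using equal fraction proportions. Because evidence for release is limited, she should check by overlaying RPS10 and 18S profiles.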